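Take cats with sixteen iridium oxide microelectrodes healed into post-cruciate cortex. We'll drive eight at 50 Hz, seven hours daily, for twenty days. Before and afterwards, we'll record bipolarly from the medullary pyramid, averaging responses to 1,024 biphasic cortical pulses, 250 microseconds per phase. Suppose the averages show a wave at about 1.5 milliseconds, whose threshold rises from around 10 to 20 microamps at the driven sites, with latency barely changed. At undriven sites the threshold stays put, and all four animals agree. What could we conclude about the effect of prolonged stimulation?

Let's follow a pulse from electrode to average. Current leaves the iridium oxide and crosses a glial sheath before reaching neurons. Could driving change where it goes? With regulated current, higher impedance costs voltage without reducing delivered charge, provided we stay within compliance. Leaking insulation would have to divert about half the current at driven sites in all four cats. That seems unlikely, and voltage transients would help us check.

Next, the current excites neurons, whose spikes travel roughly four to five centimetres to the pyramid. Arrival at 1.5 milliseconds implies roughly 30 metres per second, consistent with direct activation of pyramidal tract cells. Averaging retains these synchronized spikes and largely loses jittery synaptic responses, while cells projecting elsewhere never appear. Recording drift or deeper anaesthesia could shrink the wave, but either should also affect undriven sites, whose thresholds held.

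What have we left behind? Any neuron that stopped responding. If threshold grows roughly with distance squared, doubling the current reaches about 1.4 times farther. We could therefore be exciting the same cells, now less responsive, or their slightly more distant neighbours. Both would give nearly the same latency.

We can conclude that prolonged stimulation locally reduced the ease of recruiting pyramidal tract output, doubling threshold while the responding fibres conducted normally. Activity-dependent depression of excitability is the likeliest explanation. To learn whether it is reversible or involves cell loss, we would follow thresholds over days to weeks of rest and examine the tissue around the tips.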